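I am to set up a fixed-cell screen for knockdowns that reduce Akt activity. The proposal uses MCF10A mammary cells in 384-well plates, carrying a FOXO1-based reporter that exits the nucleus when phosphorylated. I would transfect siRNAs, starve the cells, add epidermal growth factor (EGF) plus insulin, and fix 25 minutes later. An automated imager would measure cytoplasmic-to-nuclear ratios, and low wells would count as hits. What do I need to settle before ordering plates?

The fixation time matters most. In starved MCF10A cells given EGF plus insulin, this reporter does not become specific for Akt until about an hour has passed. Fixing at 25 minutes preserves a signal I cannot assign to Akt alone, and I would have no later frames to fall back on. I need a later endpoint, chosen with inhibitors.

I'll run a live pilot first. Starved cells get 30 minutes of vehicle, our working dose of the Akt inhibitor MK2206, or several times that dose. Separate wells get a titration of a second Akt inhibitor, ipatasertib. I'll stimulate, image every 10 minutes for three hours, and continue through my candidate endpoints. Some wells will receive plain medium. If their ratio climbs, I must fix the dispensing and start over.

Next I'll find the period in which each inhibitor suppresses the response. Suppression only at the higher dose would make me suspect underdosing. If a rise persists through both MK2206 doses or through ipatasertib, my endpoint must come after it subsides. Such a rise might reflect other kinases or a burst of Akt escaping the drugs, so I would verify the blockade by measuring phosphorylation of the Akt substrate PRAS40 before offering an explanation.

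I also need to see partial knockdown effects. The reporter may saturate for the first 4–8 hours or so, which could make unequal activities look alike. Ten hours is therefore a sensible candidate.

That makes this a screen for sustained Akt activity. If we also want the 25-minute response for selected hits, I would first try blotting for phosphorylated Akt or PRAS40, accepting a population average.

I'll book the pilot now, fix the screen at a late time that both inhibitors validate, and rank wells by their median cell ratio.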